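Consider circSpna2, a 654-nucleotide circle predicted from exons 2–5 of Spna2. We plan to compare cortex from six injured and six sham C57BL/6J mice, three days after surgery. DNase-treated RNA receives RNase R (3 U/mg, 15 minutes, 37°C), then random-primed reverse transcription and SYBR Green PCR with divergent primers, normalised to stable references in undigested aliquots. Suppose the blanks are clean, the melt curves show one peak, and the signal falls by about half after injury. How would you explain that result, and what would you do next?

Divergent primers give a product when exon 5 is joined back to exon 2, so ordinary linear Spna2 should not amplify. Our RNase R dose, as written, is roughly a thousandth of the usual 3 U/µg, but surviving linear RNA should matter little because the primers supply the specificity and both groups are treated alike. We would therefore conclude that injured cortex contains about half as much circSpna2, through reduced production, faster turnover or loss of expressing neurons. Next, we would sequence the junction and confirm circularity by comparing mock and full-dose digests. We would then measure linear Spna2 and use junction-specific in situ hybridisation to see whether surviving neurons contain less.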